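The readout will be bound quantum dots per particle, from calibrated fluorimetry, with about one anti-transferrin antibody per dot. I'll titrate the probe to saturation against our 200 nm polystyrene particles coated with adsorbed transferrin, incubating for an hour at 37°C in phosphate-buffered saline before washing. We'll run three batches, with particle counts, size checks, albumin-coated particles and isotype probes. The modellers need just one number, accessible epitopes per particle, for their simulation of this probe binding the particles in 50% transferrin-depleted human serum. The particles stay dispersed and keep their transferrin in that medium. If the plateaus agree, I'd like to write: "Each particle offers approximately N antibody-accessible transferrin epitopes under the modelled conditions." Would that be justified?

The first question is whether the plateau counts specific binding. Albumin-coated particles and isotype probes address nonspecific sticking, while particle counts and size checks cover losses and aggregation. With about one antibody per dot, calibrated fluorescence should give a reasonable count of bound probes.

Crowding is the next consideration. A 200 nm sphere has about 125,000 square nanometres of surface, enough for a few thousand transferrins but only a few hundred probes if each is around 20 nm across. The plateau may therefore reflect probe packing. Since the simulation concerns this same probe, however, that limit belongs in the number, provided it is understood as probe-accessible sites.

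That leaves the medium. The measurement is made in saline, whereas the model describes 50% serum, which contains roughly 30 to 40 mg/mL of protein. Those proteins can adsorb into gaps on the polystyrene and onto the transferrin layer, forming a corona that covers epitopes. Depleting transferrin removes soluble competition but does not prevent this. Nor do the stability observations exclude it, since a particle can stay dispersed and retain all its transferrin while much of that transferrin becomes unreachable. Spare epitopes under a crowded probe layer might cushion the loss, but nothing in the plan establishes that. Three batches could agree closely and all overestimate the modellers' only input.

The sentence would therefore not be justified by the saline plateaus. I recommend pre-incubating the particles in 50% transferrin-depleted serum at 37°C for the exposure time being modelled, then titrating to saturation in that same medium with the existing controls. That plateau can be reported as approximately N sites per particle accessible to this probe under the modelled conditions.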